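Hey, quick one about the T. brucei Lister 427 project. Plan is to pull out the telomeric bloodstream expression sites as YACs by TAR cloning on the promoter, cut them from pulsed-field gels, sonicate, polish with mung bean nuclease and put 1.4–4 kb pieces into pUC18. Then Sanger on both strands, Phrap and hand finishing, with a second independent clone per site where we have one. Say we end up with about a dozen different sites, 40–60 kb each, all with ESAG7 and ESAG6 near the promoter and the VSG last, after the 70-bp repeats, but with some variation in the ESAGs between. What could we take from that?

My first question is whether yeast would preserve these sites faithfully. A 40–60 kb insert is small for a YAC, since yeast routinely carries hundreds of kilobases. The vulnerable parts are the 70-bp arrays, telomeric repeats and tandem gene duplications, which could change length during a few dozen generations. But faking your result would require about a dozen different clones to converge on the same gene order, whereas instability should give sporadic deletions and disagreement between clones. Agreement between independent clones would largely settle that, though I'd be more cautious about an odd arrangement seen only once.

Next I wonder whether the sequencing can span everything. Roughly 600 reads of 700 bases give about eightfold coverage of 50 kb, which is easily achievable. The YACs should run well below the smallest yeast chromosome, about 230 kb, and assembling each separately keeps near-identical sites from merging. However, 70-bp arrays longer than the 4 kb inserts can collapse in Phrap, and mung bean nuclease may nibble AT-rich DNA. That makes repeat lengths uncertain without reordering the genes on either side.

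Finally, a dozen sites against roughly 15–20 expected is a substantial sample, although promoter-based capture could miss divergent sites and omits sequence upstream of the targeted promoter.

I'd conclude that the sampled Lister 427 bloodstream expression sites share a conserved architecture, with the transferrin receptor genes ESAG7 and ESAG6 near the promoter and the VSG last, behind the 70-bp repeats. The variation between them is most likely real, consistent with duplication, loss and recombination among sites. ESAGs missing from some sites are probably not required in every site, although copies elsewhere could supply their function. I wouldn't claim exact repeat lengths, a complete inventory or that every site can be activated.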